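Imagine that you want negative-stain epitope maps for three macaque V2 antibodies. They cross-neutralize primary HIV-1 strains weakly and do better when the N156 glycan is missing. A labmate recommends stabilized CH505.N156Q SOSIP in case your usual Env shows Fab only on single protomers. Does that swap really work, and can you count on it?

Yes, it works. Fabs from two macaque lineages, and possibly more, bind this trimer intact despite giving only protomer complexes with some other Envs. Your three have a promising profile, though each needs its own images. Putting N156Q into another strain is still a gamble. Some N156 mutants also bind PGT145 badly and make more non-native particles, so test binding before using that column, and verify whole trimers by EM before adding Fab. Then put all three on the CH505 construct before you call any of them a trimer breaker.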